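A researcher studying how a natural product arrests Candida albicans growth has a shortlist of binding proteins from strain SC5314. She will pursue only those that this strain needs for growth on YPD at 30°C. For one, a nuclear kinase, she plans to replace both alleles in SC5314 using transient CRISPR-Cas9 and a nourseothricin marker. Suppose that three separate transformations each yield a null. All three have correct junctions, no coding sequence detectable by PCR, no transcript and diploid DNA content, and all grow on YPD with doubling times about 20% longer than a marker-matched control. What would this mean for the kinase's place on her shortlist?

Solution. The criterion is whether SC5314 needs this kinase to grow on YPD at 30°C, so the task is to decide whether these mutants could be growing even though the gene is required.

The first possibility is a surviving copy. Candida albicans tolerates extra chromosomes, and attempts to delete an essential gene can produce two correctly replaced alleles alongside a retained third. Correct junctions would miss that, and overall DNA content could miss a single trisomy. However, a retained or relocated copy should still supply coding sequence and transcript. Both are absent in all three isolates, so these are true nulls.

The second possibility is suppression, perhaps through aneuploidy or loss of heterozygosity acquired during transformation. Would three separate transformations exclude that? Only if the rescuing change were rare. SC5314 is heterozygous, and repair of a Cas9 break can make a long stretch of chromosome homozygous. If only cells homozygous for one haplotype tolerate the deletion, every recovered null would carry that change, and they could all grow alike. Junctions, transcript and DNA content would look exactly as described.

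These results cannot say whether that happened, so the kinase stays on the shortlist as unresolved. She should sequence the parent, the three nulls and the marker-matched control, and compare allele fractions genome-wide at the parent's heterozygous sites. If the nulls retain heterozygosity and lack other suspect changes, she can drop it. If all have lost large tracts, they show viability only in an altered background, which also confounds their slow growth.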